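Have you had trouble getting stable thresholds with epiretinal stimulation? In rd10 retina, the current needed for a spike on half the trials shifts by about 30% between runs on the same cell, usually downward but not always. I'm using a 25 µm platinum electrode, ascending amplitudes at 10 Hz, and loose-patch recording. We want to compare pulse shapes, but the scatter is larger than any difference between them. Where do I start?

Start with the stimulus protocol. Ascending amplitudes at 10 Hz confound current with stimulation history, and rd10 retina often has spontaneous oscillations at roughly 3 to 10 Hz, which shift excitability and add spikes that look evoked. Randomize amplitudes, slow to 1 or 2 Hz with jittered intervals, and interleave the pulse shapes within each run, so any remaining drift affects them equally.

Use about seven amplitudes around threshold with 20 to 30 trials each, and fit a sigmoid with a floor set by blank trials. Count only tightly locked direct spikes, usually within about 2 ms, since later network responses desensitize at 10 Hz. If the artifact hides them, subtract the average of failure trials at the same amplitude.

The mostly downward drift also makes me suspect electrode distance. With a 25 µm electrode, a change of several microns can matter, and tissue swelling or manipulator creep can close the gap. Anchor the retina well, let it settle for 20 to 30 minutes, and check the focal heights of tip and surface before each run. Wait five minutes after establishing the loose patch, release any suction, and log seal resistance and bath temperature.

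The electrode itself comes next, as platinum changes with pulsing. That should matter little with a true current source, but watch the voltage waveform for clipping or changes between runs, and look for bubbles. This tip has only about 0.5 to 0.75 nC per phase of conservative charge capacity if it's a smooth disc, so use a platinum black or iridium oxide coating if you need much more.

To separate these quickly, alternate the old and new protocols three times on one cell with one pulse shape. If only the old one scatters, it was history or oscillation. If both drift together, look at position, seal and electrode. Should drift persist, express each shape's threshold as a ratio to an interleaved reference pulse and compare those ratios across cells.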